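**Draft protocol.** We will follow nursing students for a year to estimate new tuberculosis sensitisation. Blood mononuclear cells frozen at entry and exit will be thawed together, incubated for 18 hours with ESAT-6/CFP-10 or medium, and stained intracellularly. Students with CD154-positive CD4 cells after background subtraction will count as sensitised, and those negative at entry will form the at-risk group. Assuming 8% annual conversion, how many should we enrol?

**Comments.** The calculation assumes that the classifier changes when a person's state changes. A marker with substantial background may not oblige, because random variation and non-specific activation can produce positive differences at either visit.

CD154 can be detectable before interferon-gamma release assay (IGRA) conversion and show no clear rise afterwards, for reasons still unknown. Used alone, it could greatly overcount sensitisation at entry, shrink your at-risk group and conceal real conversions. Enrolling more students would not repair that. Findings differ among laboratories, so settle the endpoint locally first:

1. Add IFN-γ, TNF and IL-2, and make CD4 cells expressing any of them the endpoint. Report CD154-only cells separately.
2. Compare paired wells' positive and total counts with the MIMOSA mixture model. Require both a false discovery rate of at most 0.01 and at least three times background.
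3. Check that this separates local IGRA-negative and IGRA-positive samples, ideally including pairs spanning conversion.
4. Calculate enrolment from that pilot's baseline positivity and detection rate, provisionally allowing for the strict rule to miss roughly a third of recent converters.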